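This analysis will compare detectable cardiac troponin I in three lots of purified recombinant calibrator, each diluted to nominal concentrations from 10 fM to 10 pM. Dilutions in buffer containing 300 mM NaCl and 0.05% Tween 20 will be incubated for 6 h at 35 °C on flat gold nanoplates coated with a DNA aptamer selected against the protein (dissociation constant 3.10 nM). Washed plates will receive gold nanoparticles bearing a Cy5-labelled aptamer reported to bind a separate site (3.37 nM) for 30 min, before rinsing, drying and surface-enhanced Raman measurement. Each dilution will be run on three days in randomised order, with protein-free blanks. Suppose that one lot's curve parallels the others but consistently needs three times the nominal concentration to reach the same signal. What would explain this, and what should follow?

A parallel threefold shift makes me think that this lot supplies about a third as much detectable troponin I per nominal mole. I first wonder whether other troponin subunits or unrelated proteins could be contributing signal. However, they would have to bind both aptamers and supply about two thirds of the signal in both stronger lots. That is implausible for purified recombinant protein in clean buffer.

Next I consider the handling. Free troponin I is sticky and prone to aggregation, so tubes and tips can remove it, while six warm hours and any peroxides in the Tween can encourage oxidation. Its cysteines can also attach to bare gold. Still, the salt and detergent limit sticking, and every lot meets the same surfaces, rinses, drying and Cy5 probe. Saturable wall losses would hit the lowest concentrations hardest and bend the curve. Shared handling would give this shift only if the lot already differed in its condition or formulation.

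I also ask whether it could simply bind more weakly. Even 10 pM is about 300 times below the capture dissociation constant, so binding depends roughly on concentration multiplied by affinity. A threefold affinity loss would therefore look identical to having a third as much protein. That would require most molecules to be altered, which I find less likely unless the construct or preparation differs.

I would report a relative potency of about 0.33, most likely from an overstated stock concentration or a large aggregated, truncated or otherwise unrecognised fraction. I would measure all three stocks by amino acid analysis, before and after centrifugation, and compare them by reducing and non-reducing SDS-PAGE and intact mass. If the lot just contains less intact, soluble protein, I would reassign its concentration against a reference and confirm that the curves coincide. If the protein is altered, I would replace the lot.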